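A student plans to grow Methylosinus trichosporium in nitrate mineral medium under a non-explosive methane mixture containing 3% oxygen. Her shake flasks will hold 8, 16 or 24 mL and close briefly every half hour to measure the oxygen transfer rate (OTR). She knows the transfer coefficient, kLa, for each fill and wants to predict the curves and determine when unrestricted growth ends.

Question 1. What would a quick sketch based on air cultures get wrong?

It would show a sharp corner. She should draw a shoulder lasting hours that approaches kLa × C*, where C* is oxygen saturation under her feed. Equal uptake removes seven times the share of headspace oxygen that it would in air. Oxygen therefore falls during closures and as respiration rises, reducing the driving force. This is a likely but unproven contributor, and she should look for both falls in her raw trace.

Question 2. How should she locate the end of unrestricted growth?

She should find where ln(OTR) departs from a straight line in time, and fit the growth rate only on that line. Using the plateau would put the end hours late and bias the rate downward.

Question 3. How can she distinguish transfer limitation from nitrate shortage?

Under transfer limitation, the 24 mL culture should slow first and plateau lowest. She should also vary nitrate at one fill. A bend that moves implicates nitrate, whereas rounding alone does not.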